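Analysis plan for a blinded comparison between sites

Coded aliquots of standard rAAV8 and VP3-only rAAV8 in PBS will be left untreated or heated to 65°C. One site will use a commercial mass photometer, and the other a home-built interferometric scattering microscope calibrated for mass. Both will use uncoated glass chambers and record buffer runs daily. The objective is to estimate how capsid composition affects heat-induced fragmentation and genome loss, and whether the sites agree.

Only one of these capsid types carries VP1 and VP2, so only that type is expected to stick after heating. The other should keep unbinding and retain the accompanying low-mass background. Both instruments could therefore agree on a false excess of VP3-only fragments. We will subtract neither buffer runs, which lack capsids, nor untreated samples, whose adhesion can differ.

Each site will submit signed histograms for every group and calculate U = unbinding/(binding + unbinding) in mirrored capsid windows. Counts in the ranges −2 to 0 and 0 to 2 MDa will be reported separately and flagged as probable artifact if both track U. As this explanation is inferred, any fragmentation claim will require slower species in sedimentation velocity at 230 and 260 nm.

Genome release will be assessed with and without nuclease. Each site will set its empty-fraction threshold at the mean plus three standard deviations of a verified full-only control. To distinguish ejection from selective loss of full capsids, we will track both populations against pBR322 on APTES-coated glass and measure absorbance lost after low-speed centrifugation.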